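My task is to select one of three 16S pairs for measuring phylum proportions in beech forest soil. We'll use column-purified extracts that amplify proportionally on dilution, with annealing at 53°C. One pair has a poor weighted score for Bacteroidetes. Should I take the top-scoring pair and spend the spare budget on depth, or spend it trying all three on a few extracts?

Forest soil makes everyone think of inhibitors, but the dilution behaviour answers that. The real issue is inferring a mixture's composition from a process that favours some sequences, because more data just repeats the favouritism. I remember that genome drafts from short unpaired reads lose repeat-bound transfer RNA genes at any depth, although for a different reason.

Here PCR does the selecting, and a phylum's fate depends on its competitors in my soil, which no database score describes. I could reject a pair for a deficit it doesn't have, then sequence another's distortion very precisely.

I'll try all three, since a predicted deficit can turn out to be an excess. Each gets the same replicated extracts under production conditions, with qPCR for total bacteria, Bacteroidetes and the dominant groups. I'll also see whether plain mismatch counts fit the reads better than weighted scores, as they may. I'll favour a pair with good richness whose shares stray least from qPCR in either direction.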